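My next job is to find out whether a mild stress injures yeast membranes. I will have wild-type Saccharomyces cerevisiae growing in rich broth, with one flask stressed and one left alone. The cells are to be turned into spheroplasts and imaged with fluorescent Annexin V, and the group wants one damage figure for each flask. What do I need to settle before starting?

First I need to decide which patches count. Totalling them all won't do, since spheroplasts light up at their bud scars with no stress applied. I therefore need to see the scars, which means staining chitin with Calcofluor white after the Annexin V.

Could I just mask out the whole chitin channel? No, because the patches caused by mild SDS lie on chitin spots, and the mask would erase them. I have to go by shape, rejecting patches on rings and accepting everything else.

That pattern isn't established for other stresses, so I'll include cells given 0.02% SDS in YPD for three hours as a reference. I'll also check that the unstressed flask's patches are mostly on rings.

A quick dye test wouldn't settle things alone. I'll run it with no addition, stress, 20 mM EGTA, and both. Under mild SDS, EGTA greatly boosts uptake, but whether it stops repair or adds damage is unresolved, so neither value tells me exactly how many cells were wounded.

For each flask, I'll report the percentage of cells with Annexin V away from rings.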